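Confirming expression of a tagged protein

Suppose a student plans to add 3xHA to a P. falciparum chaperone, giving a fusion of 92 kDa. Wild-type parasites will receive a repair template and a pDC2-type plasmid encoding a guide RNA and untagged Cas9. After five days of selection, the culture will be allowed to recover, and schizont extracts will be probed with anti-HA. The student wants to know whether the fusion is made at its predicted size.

The first choice of most workers is to run the edited line beside its untransfected parent and look for a band unique to the edited lane. This identifies the target provided that editing has introduced no other protein bearing the epitope.

That condition can fail when the plasmid encodes 3xHA-tagged Cas9. Its expression can continue beyond selection, yielding anti-HA bands of about 168 and 95 kDa, and the smaller is easily taken for a protein of this chaperone's size. Such experiments need an additional line in which Cas9 is the only HA-tagged protein.

Here the Cas9 is untagged. Anti-HA will detect neither the full-length enzyme nor any shorter form of it, so the parent supplies the necessary control.

The student should confirm integration by PCR, load similar numbers of parental and edited schizonts, and probe for HA and a loading control. Bands shared by the two lanes are background. A band near 92 kDa confined to the edited lane should be recorded as the tagged chaperone.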